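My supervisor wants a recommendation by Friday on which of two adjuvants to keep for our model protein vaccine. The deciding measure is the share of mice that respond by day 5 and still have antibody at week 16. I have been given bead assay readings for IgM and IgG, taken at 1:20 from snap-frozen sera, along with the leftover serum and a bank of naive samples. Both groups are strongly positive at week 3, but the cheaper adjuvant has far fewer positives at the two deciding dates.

Before counting responders, I need to heat aliquots at 56°C for 30 minutes and retest them at low dilution against naive sera heated the same way. The purchase rests on weak samples being called correctly. Snap-frozen serum keeps its complement, which probably shields captured antibody from the detection reagent and can depress readings by a factor of two to ten. A modest difference between adjuvants could then look like response versus none. Week 3 offers no reassurance, since strong sera stay positive even when suppressed.

Not every laboratory sees a gain from heating, so my first plate will test it. I will take day 5, week 3 and week 16 sera from both groups, plus naive sera, and heat part of each once, neat. Treated and untreated portions will run side by side at 1:20, 1:40, 1:80 and 1:160, with each isotype measured separately. Dilution alone might recover strong IgG, but I cannot expect it to expose faint day 5 IgM.

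Next I will divide each heated median fluorescence by its unheated partner. I will suspect interference if immunized mice give clearly larger ratios than naive mice, or if untreated sera brighten when diluted.

For positivity, I need about 25 naive sera and their mean plus three standard deviations, recalculated for every combination of isotype, dilution and treatment. Background can rise with heat, so the existing threshold could invent responders.

I also want blank beads to stay dim and heated titrations to slope steadily downward. If the cause matters, adding back guinea pig complement, about 4 units per 240 µL of diluted sample, should lower the heated signal. Reheating should restore IgG, with IgM less certain.

Finally, I will retest both groups at every date under the condition that best resolves weak positives, starting from heated 1:20 and omitting heat if it brings no improvement. Only then will I compare proportions, labelling the remaining negatives as undetected in this assay, and recommend an adjuvant.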